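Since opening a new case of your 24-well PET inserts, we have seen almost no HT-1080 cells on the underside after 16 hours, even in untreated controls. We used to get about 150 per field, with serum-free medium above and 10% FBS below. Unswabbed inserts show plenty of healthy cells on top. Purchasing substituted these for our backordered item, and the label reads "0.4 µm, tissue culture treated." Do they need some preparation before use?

No preparation will help, because the pores are too small. The 0.4 µm inserts are intended for co-culture and barrier studies, and HT-1080 cells cannot squeeze through them. That explains the healthy cells on top and the empty underside. You need 8 µm pores, which is almost certainly what you had before.

1. Check an old box or order record, then request 8 µm, tissue culture treated PET inserts that fit your plates. Choose transparent membranes if you count by brightfield.
2. Ask purchasing for a replacement or credit, since the substitute is not equivalent, and mark future orders "no pore size substitutions."
3. If the backorder continues, borrow some or try another manufacturer. Polycarbonate at 8 µm also works, although cells are harder to see unstained and baseline counts may shift.
4. Run your usual 16-hour protocol on the replacements, with duplicates over 10% FBS and over serum-free medium. Strong migration toward serum, somewhere near your previous 150 per field, confirms that the assay is back.

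Exclude the runs made with this case, as they say nothing about your treatments. Any inserts you cannot return are still useful for co-culture.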